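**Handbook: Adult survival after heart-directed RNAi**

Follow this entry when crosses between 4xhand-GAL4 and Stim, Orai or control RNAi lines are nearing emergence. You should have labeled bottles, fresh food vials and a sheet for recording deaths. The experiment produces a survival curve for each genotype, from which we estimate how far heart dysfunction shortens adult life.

The essential step is removing wings from knockdowns and controls alike. These knockdowns injure the wings, probably because hand is also active in wing hearts, and flies may then stick to food or walls. A normal-winged control cannot cancel this out. Leaving wings on exaggerates the deficit around 2.5-fold.

1. **Collect on eclosion day and count age from it.** Knockdowns can emerge about a day late.
2. **Separate the sexes and tally wing defects by genotype.** Retain affected flies, since discarding them could favor weak knockdown.
3. **Reserve parallel intact groups, regardless of wing condition.** They will show how much the wings matter.
4. **Clip both wings from all remaining flies that same day.** Use fine spring scissors near the hinge under brief CO₂, avoiding thorax, legs and halteres. Match anesthesia and handling so that neither differs by genotype.
5. **Allow recovery, then keep no more than ten per vial at 25 °C.** Every three days, record deaths and supply fresh food. Note stuck flies, as they may indicate trapping.
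6. **Complete at least three independent cohorts of about 30 per genotype.** Add more if pilots vary widely.
7. **Obtain Kaplan–Meier medians for each cohort.** Wingless control minus wingless knockdown is the deficit to report. The winged deficit minus this value estimates the wing contribution.
8. **Repeat with tinC-GAL4.** It spares the wings, so a similar deficit strengthens the cardiac interpretation.
9. **Compare survival with contractility.** If the driver with the milder heart defect kills sooner, suspect another cause.

Evidence for the 2.5-fold figure is limited to males and these two genes, so rely on step 7 for your own value. Wing heart failure and trapping remain unproven, and other tissues expressing the driver may still contribute. Clipping is probably unnecessary for crosses with normal wings, and should be avoided where flight or courtship matters.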